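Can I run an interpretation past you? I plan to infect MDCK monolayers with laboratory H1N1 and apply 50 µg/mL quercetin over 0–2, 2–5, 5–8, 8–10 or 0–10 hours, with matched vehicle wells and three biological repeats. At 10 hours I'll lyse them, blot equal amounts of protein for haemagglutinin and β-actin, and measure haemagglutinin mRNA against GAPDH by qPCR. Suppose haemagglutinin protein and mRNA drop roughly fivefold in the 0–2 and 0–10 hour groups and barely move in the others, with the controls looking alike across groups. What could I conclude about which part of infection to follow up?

My first thought is that 50 µg/mL quercetin is about 165 µM, enough to stress cells, and sick cells make less viral RNA and protein. Equal protein loading could also hide some cell loss. But toxicity would have to cut viral output fivefold in two hours while three-hour exposures later did almost nothing, and ten hours did no more than two. With actin and GAPDH also steady, I find that very unlikely.

Next I wonder what the handling contributes. The solvent and medium changes can disturb membranes or remove loosely bound virus, but the matched vehicle wells experience both. Quercetin can stick to cells and plastic and outlast a wash, yet lingering drug acting on a late step should also work when added at 2–5 hours. Likewise, if carryover interfered with the blot or PCR, I would expect it in the 8–10 hour samples. Two different readouts agree, so I doubt either is being fooled.

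What else does quercetin touch? Assuming time zero is inoculation, only the two effective treatments meet free virions. A polyphenol at this concentration could bind or aggregate particles as well as act on the cell. That is plausible, but it affects which early mechanism is responsible and leaves the timing intact. The fall in haemagglutinin doesn't identify it as the target, since fewer successfully infected cells would lower every viral product.

I would conclude that quercetin acts mainly in the first two hours, with little effect on established transcription or protein synthesis, and I would follow up entry, from attachment through endocytosis, fusion and uncoating. I would compare pretreating virus and then diluting out the drug, pretreating cells alone, and adding drug during binding at 4 °C or only upon warming. Assembly and release remain untested, because cell lysates don't measure progeny virus.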